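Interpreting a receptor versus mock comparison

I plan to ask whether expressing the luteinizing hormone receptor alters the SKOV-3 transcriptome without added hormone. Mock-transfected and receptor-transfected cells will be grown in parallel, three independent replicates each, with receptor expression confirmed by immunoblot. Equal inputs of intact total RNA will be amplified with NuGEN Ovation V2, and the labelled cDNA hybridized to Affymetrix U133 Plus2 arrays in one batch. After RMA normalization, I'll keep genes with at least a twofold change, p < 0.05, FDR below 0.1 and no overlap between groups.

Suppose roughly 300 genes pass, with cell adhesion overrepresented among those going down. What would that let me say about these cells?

Amplification, labelling and hybridization have sequence biases, but equal inputs of intact RNA processed together should share them. Plastic, harvesting and transfection reagent can all affect adhesion genes, yet these too are common to both groups. The important exposures are those that act differently on the receptor cells.

One is the DNA and any selection that follows. Plasmid can provoke innate responses, and selection can isolate sublines with different adhesion. An empty-vector mock handled identically largely cancels these effects. They become serious alternatives if the mock received no DNA or all replicates descend from one clone per group.

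Another is serum, which can contain luteinizing hormone. At 10% serum, a rough estimate is a few picomolar or less of bovine hormone, a weak agonist at the human receptor. That is unlikely to drive hundreds of twofold changes, although no added hormone is not strictly the same as no ligand.

With a matched vector control and independent transfections, the result would support saying that receptor expression alters the SKOV-3 transcriptome without added hormone, changing roughly 300 genes, with adhesion genes overrepresented among those reduced. The enrichment should use genes detectably expressed in these cells as its background. It would not yet show that the cells adhere less or that the receptor signals constitutively. Those claims would need an adhesion assay and a comparison with a signalling-defective receptor, respectively.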